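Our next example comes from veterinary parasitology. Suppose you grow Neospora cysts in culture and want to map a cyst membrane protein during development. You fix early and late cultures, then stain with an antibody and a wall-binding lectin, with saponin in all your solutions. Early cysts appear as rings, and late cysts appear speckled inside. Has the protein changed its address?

You may have washed it off. In Toxoplasma, detergent sensitivity changes with cyst age, and continuous saponin can strip mature rims while sparing young ones. So apply 0.01% saponin for just 10 minutes, rinse, and do everything afterward without detergent. If late rings now survive, suspect extraction. That gentle pulse can leave young walls invisible to lectin, so at each age also stain companion coverslips with continuous saponin and with 0.2% Triton X-100. We cannot assume Neospora behaves identically, so compare all three treatments on your earliest and latest cultures first.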